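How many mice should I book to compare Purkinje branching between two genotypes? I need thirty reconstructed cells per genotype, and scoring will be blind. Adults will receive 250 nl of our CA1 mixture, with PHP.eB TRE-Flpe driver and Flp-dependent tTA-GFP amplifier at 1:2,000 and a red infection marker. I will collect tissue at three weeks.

Bias in choosing handsome cells is the obvious worry, but blind scoring keeps it from favouring either genotype. My concern is that your yield depends on a setting established in another cell type. Conditions adequate for strong responders can leave weaker ones at background. Blood tests for tumour cells suffer this way when a stain validated on brightly staining cells misses most dim ones.

Your Purkinje cells are the ones that would be missed, probably because their feedback loop starts less readily. You could use the whole cohort and collect almost no arbors, so extra mice would be a poor fix.

Settle the ratio before booking. Purkinje cells need about 1:30, roughly seventy times your driver dose. Pilot 1:10, 1:30 and 1:100 in both genotypes, holding the amplifier at 60% because activation is nonlinear in genomes per cell. Even at 1:30, a section may contain only one or two labelled cells. Count usable arbors per mouse at the best ratio, and size the cohort from that, with several animals per genotype.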